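Walking scores are intended to show how much tissue survives a spinal injury. However, mice lacking alpha-synuclein can retain more nerve fibres than controls and still walk worse, probably because the surviving circuits receive too little dopamine stimulation. In general, a readout has requirements of its own, and an intervention that disturbs them can misrepresent the property under study.

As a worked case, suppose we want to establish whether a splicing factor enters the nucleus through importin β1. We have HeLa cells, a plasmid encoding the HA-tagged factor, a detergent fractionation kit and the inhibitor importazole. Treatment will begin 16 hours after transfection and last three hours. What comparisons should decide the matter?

This readout also has a prerequisite, namely continued expression in the treated cells. If that falters, signal falls whether or not transport has changed. The nuclear band is our walking score, import is the surviving tissue, and protein supply is the dopamine, although the resemblance is only logical. A shortage of the factor could lead us to assign it to the wrong import pathway.

Importazole can indeed lower the abundance of transiently expressed proteins in three hours, so the cytosolic band may weaken even with import blocked. Express a non-nuclear HA protein from the same promoter in parallel, and give both constructs drug and vehicle. Normalise nuclear signals to lamin and cytosolic signals to GAPDH. Conclude dependence only if, over at least three experiments, the factor's proportional nuclear loss exceeds the cytosolic losses of both proteins, while the control's nuclear background holds steady. The decline is not seen in every laboratory and may differ between proteins, so check each construct in whole lysate. If totals drop sharply, check viability and reduce the dose or duration.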